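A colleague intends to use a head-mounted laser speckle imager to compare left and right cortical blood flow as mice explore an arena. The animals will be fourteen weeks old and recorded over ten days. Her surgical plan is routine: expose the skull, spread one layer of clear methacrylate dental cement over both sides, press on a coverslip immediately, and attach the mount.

The glass goes onto a single, still-wet layer of cement. That produces permanent patches her imager cannot see through. NOA61 optical adhesive produces fewer and shows more surface vessels, although it remains open whether curing on demand explains this or thin cement coats would serve equally.

She should seat the coverslip on NOA61, remove bubbles under the microscope, shield the eyes, and only then cure at 310–330 nm for two to five minutes. Experience varies between labs, so she should try both adhesives on spare cadavers. I recommend proceeding with NOA61.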